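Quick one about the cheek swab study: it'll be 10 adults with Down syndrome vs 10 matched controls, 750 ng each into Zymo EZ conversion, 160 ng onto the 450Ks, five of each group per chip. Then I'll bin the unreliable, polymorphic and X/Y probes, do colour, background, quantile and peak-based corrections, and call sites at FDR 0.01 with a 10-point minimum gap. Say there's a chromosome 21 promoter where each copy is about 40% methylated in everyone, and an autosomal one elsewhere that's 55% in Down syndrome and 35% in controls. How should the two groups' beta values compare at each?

The chromosome 21 promoter should read about 0.40 in both groups, so it won't be called. The other promoter should read about 0.55 in Down syndrome and 0.35 in controls, a difference of about 0.20 and twice your minimum gap.

Beta is essentially the methylated signal divided by the total signal. The third copy of chromosome 21 supplies roughly 1.5 times as much template, but because every copy is 40% methylated, the methylated and unmethylated signals rise together and the ratio stays put. You may see higher total intensity at those probes, but the small offset in the beta formula and the normalisation should leave any group difference far below 10 points. At the other promoter, the proportion of methylated copies really does differ, and beta will follow it. The absolute readings may be off by a few points, depending on the probe.

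Chip-to-chip differences can shift betas, but to create or cancel a group difference they would need to fall unevenly on cases and controls. With five of each on both chips, a chip that reads a couple of points high lifts both groups equally and drops out of the comparison. What remains is a little extra scatter, which is small beside a 20-point gap, so your layout already deals with it.

Whether the second promoter also clears FDR 0.01 depends on the spread between people. As a rough guide, a within-group standard deviation of 5 points gives a t statistic near 9 with ten per group, which should pass comfortably. At 10 points, t is about 4.5, and the call would depend on how many other sites differ. With reasonably consistent samples, expect it on your list as hypermethylated in Down syndrome.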